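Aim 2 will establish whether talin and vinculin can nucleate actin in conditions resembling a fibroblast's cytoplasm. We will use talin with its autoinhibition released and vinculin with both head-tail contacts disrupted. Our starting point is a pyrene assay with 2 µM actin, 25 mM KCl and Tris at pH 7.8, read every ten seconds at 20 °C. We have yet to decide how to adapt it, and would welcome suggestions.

Review: The assay differs from its target in several ways, and it will be tempting to correct only the most conspicuous. When the differences have opposing effects, a partial correction can mislead more than none. Here extra salt would weaken electrostatic binding, while warming and lowering the pH would promote assembly, probably furnishing more nuclei. Correct only the salt, and you would wrongly reject your hypothesis.

Specifically, with talin that also has a vinculin-binding site exposed, a feature worth adding to yours, 75 mM KCl leaves no detectable nucleation at your present temperature and pH, although the pair is strongly active at 100 mM KCl, 37 °C and pH 7.0. The aim should commit to those three values together. Titrate the buffer at working temperature, confirm the temperature inside the cuvette, and reduce the actin if its own lag becomes unmeasurably short. Retain the present low-salt assay as the activity control, so that a faulty preparation can be told apart from unfavourable conditions.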